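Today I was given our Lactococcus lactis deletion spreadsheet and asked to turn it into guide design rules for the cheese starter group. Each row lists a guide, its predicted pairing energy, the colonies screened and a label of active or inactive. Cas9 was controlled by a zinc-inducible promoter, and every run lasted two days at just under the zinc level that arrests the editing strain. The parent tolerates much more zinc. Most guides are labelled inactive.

Any rules I write will depend on those labels, and I don't trust the negatives yet. Every guide was judged at a dose chosen to keep cells growing. A usable but weaker guide could score zero there for lack of Cas9, and my rules would then steer people away from it.

Cells can withstand much heavier induction if it ends quickly, so I need to retest before fitting anything. I'll grow several negative strains without added zinc, wash them, and induce for one generation at three, five and seven times the arresting level, skipping doses the parent cannot tolerate. I'll drop selection for markers that repair removes, then plate without added zinc.

Since pulsing is only lightly supported, I'll include uninduced and two-day controls. The dose with the best confirmed deletion frequency and enough survivors will become my condition for rescoring all the guides.

I'll replace the labels with frequencies and record zero among n colonies as below about 3/n under that induction. Only then will I look for patterns, treating pairing energy as a tiebreaker unless our data justify more.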